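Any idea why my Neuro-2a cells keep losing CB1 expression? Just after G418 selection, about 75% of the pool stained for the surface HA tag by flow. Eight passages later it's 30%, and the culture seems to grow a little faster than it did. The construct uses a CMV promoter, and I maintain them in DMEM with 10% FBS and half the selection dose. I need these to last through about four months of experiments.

Most likely, faster-growing cells with little or no CB1 are taking over your mixed pool. CMV silencing may contribute, and more G418 rarely fixes either, since resistance can persist without receptor expression.

Thaw your earliest vial, sort for moderate HA staining, and expand in full-dose G418. Freeze about 20 vials, thaw one every three weeks, and use each for at most five or six passages, checking by flow. Without a sorter, isolate two or three clones by limiting dilution.

If expression still slips, test separate wells overnight with 2 mM sodium butyrate or 1 µM rimonabant. Recovery with butyrate suggests silencing, so rebuild with an EF1α or CAG promoter and IRES-linked puromycin resistance. Recovery with rimonabant suggests CB1 is being internalized, which staining permeabilized cells can confirm.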